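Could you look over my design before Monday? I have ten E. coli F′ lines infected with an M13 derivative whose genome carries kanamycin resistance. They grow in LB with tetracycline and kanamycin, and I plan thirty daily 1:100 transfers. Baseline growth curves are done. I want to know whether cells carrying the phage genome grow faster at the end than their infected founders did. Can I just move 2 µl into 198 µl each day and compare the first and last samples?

Yes, ordinary transfers suit this experiment. Dilution becomes a problem when nothing selects for a chronic phage itself. Phage-free daughters can then accumulate while the culture keeps growing well, even with the receptor plasmid under selection, and about 1% uninfected ancestor is added at each passage to sustain infection. Your phage carries kanamycin resistance and your broth contains kanamycin, so daughters that lose it cannot take over. You have no need to add hosts.

1. Freeze each infected founder.
2. Transfer 2 µl into 198 µl of fresh medium daily, keeping both antibiotics throughout and leaving blank wells to reveal contamination.
3. Archive the lines periodically and at transfer thirty.
4. Revive founders and endpoints together, give them the same preculture, and measure replicate curves in randomized wells.
5. Calculate each line's change in growth rate, and report the mean and confidence interval across the ten lines.

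This answers your question about cells carrying the genome. Any later claim about virion release would need a filtrate assay, since the marker does not guarantee production.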